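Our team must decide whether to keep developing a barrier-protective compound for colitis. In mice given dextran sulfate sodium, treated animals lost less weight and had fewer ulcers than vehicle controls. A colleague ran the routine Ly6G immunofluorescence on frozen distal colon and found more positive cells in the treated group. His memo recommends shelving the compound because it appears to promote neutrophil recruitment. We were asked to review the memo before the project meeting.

The group with more Ly6G is also the group with more surviving distal epithelium. Distal mouse colonocytes make Ly6G themselves, even in health, unlike most proximal epithelium. Preventing ulcers can therefore raise the count without recruiting any neutrophils, and these data cannot justify shelving the compound. Subtracting a healthy baseline would fail because the groups have lost different amounts of epithelium.

Stain adjacent sections for E-cadherin, neutrophil elastase and DAPI, after piloting the panel on healthy proximal, healthy distal and inflamed colon. At a fixed distance from the anus, identify the epithelial cells first, then count elastase-positive, E-cadherin-negative cells. Verify nuclear shape in a sample, and score intraepithelial neutrophils and crypt abscesses manually. Express each animal's total per millimetre of muscularis mucosae, since differences in oedema would distort counts per area.

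The size of the original error is unknown, so overlay Ly6G and E-cadherin to see how much signal is epithelial. Once healthy distal controls give almost no neutrophils, use the new counts to judge the compound.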